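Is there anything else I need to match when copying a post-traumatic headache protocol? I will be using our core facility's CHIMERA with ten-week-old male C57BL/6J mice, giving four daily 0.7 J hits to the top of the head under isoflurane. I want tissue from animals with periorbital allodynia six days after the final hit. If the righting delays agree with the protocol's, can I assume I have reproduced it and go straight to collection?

**Best answer:** You also need to match where the piston lands, and you should test the animals before collecting. "Top of the head" covers sites with very different outcomes. With your mice and schedule, hits over bregma bring periorbital thresholds down by around 0.8 g at day six. Move the same hit about 5 mm toward the nose and thresholds stay close to sham. Either way, righting takes nearly a minute longer, so your proposed check would pass even with the wrong placement.

Set each head by external landmarks so that the piston is centered on the midline over bregma. Put ink on the tip and inspect the mark it leaves. Give shams the same isoflurane exposure, then have someone who does not know the groups measure von Frey thresholds on day six.

If you get slow righting with unchanged thresholds, look at placement before turning up the energy or blaming the filaments. Glial markers cannot settle the matter, since they rise after hits at either site. Aim at bregma, and label the cohort allodynic only when its thresholds are below sham.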